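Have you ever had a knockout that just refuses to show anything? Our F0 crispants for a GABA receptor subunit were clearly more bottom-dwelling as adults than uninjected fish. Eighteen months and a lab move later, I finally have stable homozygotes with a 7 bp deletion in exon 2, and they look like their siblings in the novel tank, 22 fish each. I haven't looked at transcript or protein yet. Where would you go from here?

It's common for a crispant phenotype to vanish in the stable line. My best bet is that the F0 effect came from injection, off-target cutting or rearing differences, which uninjected fish don't control for. However, your allele may not be null, since exon skipping or a downstream start can bypass an early frameshift. The move may also have changed the assay, or related subunits may be compensating.

Start with your existing videos. If siblings now hug the bottom too, you have little room to see an increase. Check the first few minutes separately, and confirm that the assay detects alarm substance. If the new rig is more enclosed than the old one, also try the tank out in the open room. Enclosure can hide bottom-dwelling in mutant shoals without shifting wild types, though this may not apply to fish tested singly.

Meanwhile, run RT-PCR on brain from exon 1 to a downstream exon and sequence the products. Add qPCR for the gene and its closest paralogues, using about six fish per genotype. An in-frame product suggests residual function, while reduced transcript with raised paralogues suggests compensation. A western helps only with a validated antibody.

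The most informative cross-check is to inject the original guides into embryos from a heterozygous incross, alongside independent guides and an injected control. Keep genotypes identifiable with a linked marker. A phenotype with only the original guides suggests off-target effects, whereas one in wild types that spares homozygotes supports compensation.

If the allele leaks or is compensated, delete the promoter or whole locus. Otherwise, I'd accept that there's no large effect in this assay.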